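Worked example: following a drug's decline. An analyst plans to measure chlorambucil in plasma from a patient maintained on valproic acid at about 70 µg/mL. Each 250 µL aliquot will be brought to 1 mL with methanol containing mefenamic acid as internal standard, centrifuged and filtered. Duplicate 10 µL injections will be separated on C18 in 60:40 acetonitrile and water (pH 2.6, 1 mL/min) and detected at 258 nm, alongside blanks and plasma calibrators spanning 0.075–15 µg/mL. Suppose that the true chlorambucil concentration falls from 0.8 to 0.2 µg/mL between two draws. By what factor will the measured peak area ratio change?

Both samples undergo the same fourfold dilution and receive the same internal standard, so the area ratio should track chlorambucil concentration. Your two levels put 2 ng and 0.5 ng on the column, and both lie within the plasma calibration range, with the lower nearly three times the bottom calibrator.

The valproate deserves a look because it is in 350-fold excess by mass at the second draw, and it could be retained near your peaks at this pH. A constant signal under chlorambucil would compress the change: one equivalent to 0.1 µg/mL would turn fourfold into threefold. However, valproic acid is a saturated carboxylic acid with essentially no absorbance at 258 nm, where chlorambucil's aromatic amine absorbs strongly. Taking rough molar absorptivities of at most 1 and about 15,000 respectively, even perfect coelution would add only around 0.01 µg/mL, leaving a factor of about 3.9. Any contribution under mefenamic acid would be similarly tiny and, at steady valproate levels, would cancel between draws. Valproate might also displace chlorambucil from albumin, but three volumes of methanol release bound drug, so you measure the total either way.

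Chlorambucil can also hydrolyse during handling. An equal fractional loss from both samples would cancel, so only appreciably different delays or temperatures would alter the factor. Plasma protein binding slows the reaction, and with prompt chilling and matched processing the difference should be small.

You should see the chlorambucil-to-mefenamic-acid peak area ratio fall by a factor of about four, to roughly 25% of its first value. The patient's valproic acid should not materially affect that result.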